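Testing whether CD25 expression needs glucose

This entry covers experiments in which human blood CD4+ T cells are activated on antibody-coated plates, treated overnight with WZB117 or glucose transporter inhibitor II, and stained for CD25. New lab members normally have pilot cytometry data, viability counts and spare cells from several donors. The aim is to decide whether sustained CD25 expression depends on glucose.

Most people would choose the smallest dose that changes staining without killing cells. However, WZB117 can lower these cells' oxygen consumption (OCR) from 1 µM while eliminating glycolysis only near 100 µM, so survival does not establish selectivity. Results differ among groups, so verify this yourself.

1. Read baseline OCR and acidification (ECAR) in glucose-free medium, including glutamine to fuel respiration.
2. Expose separate wells to vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 25 minutes. This is the decisive stage, because blocked import cannot explain respiratory losses here.
3. Supply 1 g/L glucose to start glycolysis, then 4.5 g/L 2-deoxyglucose to confirm the signal's source.
4. Compute inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle), using the glucose response. Divide each pre-glucose/baseline OCR ratio by vehicle's to correct for drift.
5. Demand strong inhibition with respiration and viability within control variation across donors. Repeat overnight in culture medium, because potency and toxicity may change.
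6. If every dose fails, as is likely with WZB117, use galactose substitution or glucose withdrawal and add-back, because the drug cannot separate the pathways.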